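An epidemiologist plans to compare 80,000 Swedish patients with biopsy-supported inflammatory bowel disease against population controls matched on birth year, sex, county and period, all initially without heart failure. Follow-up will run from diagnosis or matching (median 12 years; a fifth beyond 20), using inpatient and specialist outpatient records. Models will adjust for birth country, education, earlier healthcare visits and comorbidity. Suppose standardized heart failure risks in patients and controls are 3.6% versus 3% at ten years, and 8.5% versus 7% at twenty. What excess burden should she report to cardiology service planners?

Let's subtract first: the gaps are 0.6 percentage points at ten years and 1.5 at twenty. Then we ask what each step does besides its intended job.

Biopsy confirms bowel disease, but also brings examinations that could uncover silent heart failure. That would mainly bring diagnoses forward, giving an early gap that then levels off or shrinks. Ours grows by another 0.9 points in the second decade, with about 16,000 patients followed beyond twenty years. Continuing check-ups could contribute, but would have to generate roughly one in six patient cases to explain everything. That seems unlikely for a condition that usually becomes symptomatic.

Hospital records also filter out cases managed solely in primary care, although specialist demand is what these planners need. Matching and adjustment make the groups comparable, while tying our figures to this cohort's age mix.

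We should report about 6 extra heart failure diagnoses per 1,000 patients by ten years and 15 per 1,000 by twenty, or one extra case per 167 and 67 patients respectively. Across 80,000 similar patients, that is roughly 480 and 1,200 cumulative extra cases, taking the risks as accounting for competing deaths. It is a modest excess associated with bowel disease, about 20% above controls.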